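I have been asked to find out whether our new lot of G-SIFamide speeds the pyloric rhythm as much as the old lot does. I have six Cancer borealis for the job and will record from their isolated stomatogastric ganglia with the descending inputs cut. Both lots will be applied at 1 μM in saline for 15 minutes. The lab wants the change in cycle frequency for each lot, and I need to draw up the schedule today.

Most people would try both lots on every ganglion, with a wash between them. Is there any reason I shouldn't? I would need separate ganglia if I were scoring gastric mill activation after peptide in hemolymph, or at 10 μM in saline, since one such exposure suppresses that response for hours. But mine is 1 μM in saline, which causes no detectable desensitization, and I am only measuring pyloric frequency. I will apply both lots to each ganglion, alternate the order, wash back to baseline, and analyze the paired differences.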